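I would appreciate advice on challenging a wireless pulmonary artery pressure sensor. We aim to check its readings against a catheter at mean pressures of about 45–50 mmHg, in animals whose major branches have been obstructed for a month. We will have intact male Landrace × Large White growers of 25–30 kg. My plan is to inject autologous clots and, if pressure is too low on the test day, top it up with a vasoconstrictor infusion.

Sustained high readings arise when enough of the pulmonary circulation stays blocked to keep resistance up. Pigs lyse fresh clot readily, and an infusion adds pressure only temporarily, without restoring the obstruction. Long silk suture supplies both features in your animals with no second agent. Large arteries remain plugged, and mean pressure is roughly 50 mmHg four weeks after the last embolization.

Ventilate with room air at normal carbon dioxide levels. Through a pulmonary artery sheath, wash in individual 15 cm lengths of size 0 silk with saline from a 10 mL syringe. A session usually takes 15–30. Do the left lung first, the right a week later and the left a week after that, always bypassing the right cranial lobe artery.

Let the catheter govern dosing, since the sensor is still under test. Halt when mean pulmonary pressure tops 40, 45 and 50 mmHg in successive sessions. Halt earlier if cardiac output declines, mean systemic pressure slips under 60 mmHg or contrast shows full occlusion. Allow for about one death in four, and run your sensor comparison four weeks after the third session.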